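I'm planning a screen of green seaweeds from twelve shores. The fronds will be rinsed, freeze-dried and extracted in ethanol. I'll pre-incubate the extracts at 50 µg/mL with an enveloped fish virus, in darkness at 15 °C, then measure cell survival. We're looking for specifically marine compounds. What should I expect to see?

Your assay gives one number for hundreds of compounds, many of them common to all green tissue. When a widespread compound works at minute concentrations, unrelated samples can all look promising for the same reason.

Seaweeds contain chlorophyll, and ethanol extracts its breakdown product pheophorbide A. I would therefore not be surprised by several strong hits that owe nothing to marine chemistry. That is only a suspicion, since the evidence comes from land plants, and even there laboratories disagree.

In leaf extracts, as little as 0.1% pheophorbide A can explain strong protection against an enveloped virus at your dose, despite dark incubation. To learn whether it does so in seaweed, quantify it by HPLC at 650 nm with an authentic standard. Build a curve for the pure pigment from three independent runs using your fish virus, cells, temperature and lighting. Dose multiplied by mass fraction tells you where each extract falls on that curve.

Compare at non-toxic doses, low enough that predicted protection isn't near its ceiling. An extract that depends on the pigment alone should match the prediction. Pursue those that protect by more than 80% and lie significantly above it.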